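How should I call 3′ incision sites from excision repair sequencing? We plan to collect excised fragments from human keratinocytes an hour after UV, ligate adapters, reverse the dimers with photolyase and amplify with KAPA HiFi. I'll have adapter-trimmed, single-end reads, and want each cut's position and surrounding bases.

**Best answer:** You'll be observing molecules after an enzyme has worked on them, and a step trusted to do one thing can also generate convincing relatives of its product. Chemists meet this when hydrochloric acid, meant to remove a protecting group, also swaps a ring's bromine for chlorine, giving an impurity that proton NMR can miss.

Your impurity would align perfectly. KAPA HiFi can amplify fragments lacking the 3′ adapter, probably by mispriming on adapter-like insert bases. Trimming deletes these, so the cut appears too near the lesion, beside a false motif.

Before calling sites, fetch the three reference bases beyond each 3′ end, respecting strand. Tabulate matches to your adapter's first three bases by read length. If they exceed chance, especially in short reads, drop matching reads of all lengths, and filter your background sites identically.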